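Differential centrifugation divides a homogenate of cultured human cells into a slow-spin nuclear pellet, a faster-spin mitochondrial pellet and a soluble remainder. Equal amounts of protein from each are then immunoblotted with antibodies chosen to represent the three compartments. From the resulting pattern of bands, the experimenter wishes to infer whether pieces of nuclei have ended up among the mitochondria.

Taking a familiar transcription factor to represent nuclei assumes that it occurs nowhere else, which can be false. Any band in the mitochondrial lane is the sum of carried-over protein and resident protein. In some cells, including HepG2, c-Jun and Jun-D contribute an unknown resident amount, so the sum stays positive even at zero carryover. It follows that a useful marker must lack that second contribution. Probe for the chromatin component histone H3, verify a strong nuclear signal, and regard mitochondria with virtually no H3 after lengthy exposure as passing the nuclear check, even when Jun proteins remain.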